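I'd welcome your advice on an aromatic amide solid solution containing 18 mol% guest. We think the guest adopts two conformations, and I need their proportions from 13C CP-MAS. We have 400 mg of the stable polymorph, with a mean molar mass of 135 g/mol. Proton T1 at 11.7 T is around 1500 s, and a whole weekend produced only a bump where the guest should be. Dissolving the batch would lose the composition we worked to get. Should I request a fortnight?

A fortnight would only roughly double your signal-to-noise. I would aim for thirtyfold by dry paramagnetic doping, which can take a T1 like yours to about a second without changing the polymorph. The copper need not be grown into the crystals.

In the morning, record a powder pattern and keep half the batch untouched. Put the other 200 mg in a ball mill with 3.2 mg of anhydrous CuCl2 (1.6 mol%). Run it solvent-free for half an hour at 30 Hz.

Before packing the rotor, confirm that diffraction shows unmoved peaks, no new phase and no amorphous background. This matters because experience is limited to a single system. If it fails, treat fresh material less vigorously.

After lunch, measure saturation recovery using log-spaced waits of 0.01–30 s and some much longer ones. Sluggish recovery warrants extra milling or copper, then another look at structure and linewidths.

Overnight, pulse every 1.3 × T1. Deconvolute the guest signal and compare the proportions with an undoped single-crystal refinement, since milling could shift them without affecting the powder pattern.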